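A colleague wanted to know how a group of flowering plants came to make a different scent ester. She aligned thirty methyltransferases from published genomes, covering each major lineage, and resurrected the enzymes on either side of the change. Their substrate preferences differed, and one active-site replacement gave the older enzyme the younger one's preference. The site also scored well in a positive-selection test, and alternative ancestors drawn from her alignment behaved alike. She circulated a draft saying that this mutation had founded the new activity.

Published now, the draft could credit a mutation that happened long after the activity evolved. If her few sampled descendants acquired the residue independently, reconstruction may have combined those gains into one ancient change. A powerful residue is a plausible target of repeated selection, so it could pass both the assay and the selection test while being misdated. Her alternative ancestors inherit the same gaps in sampling. I recommended the following work, of which the first step matters most.

1. Collect all usable homologs, searching transcriptomes as well as genomes. Fill in each lineage, particularly its earliest offshoots, and add close outgroups.
2. Infer the tree and the two enzymes afresh, and relist their differences. Recovering the same substrate preferences will not confirm the old list.
3. Trace every candidate site over the tree, checking posterior probabilities at both nodes and counting separate gains. Be suspicious if early offshoots lack a residue that scattered younger clades possess. Rerun on subsets of increasing size to see whether its placement stops moving.
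4. Inspect the codons. Where a replacement takes two or three nucleotide changes, search for plants with intermediate residues. Treat that distance only as a warning.
5. Put the updated candidates into the updated older enzyme. If there are too many, begin with those within about 10 Å of the substrate and kept by most descendants. Assay combinations for interactions, and retest the strongest candidate in a second reconstruction.
6. Call a replacement the likely historical cause only if it both stays on the branch and produces the effect. Meanwhile, describe hers as sufficient in the reconstructed enzyme, with timing that depends on present sampling.

Her original answer may survive. The evidence for this error comes from one protein family and sets no safe sample size, so her own subsampling is the best guide.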